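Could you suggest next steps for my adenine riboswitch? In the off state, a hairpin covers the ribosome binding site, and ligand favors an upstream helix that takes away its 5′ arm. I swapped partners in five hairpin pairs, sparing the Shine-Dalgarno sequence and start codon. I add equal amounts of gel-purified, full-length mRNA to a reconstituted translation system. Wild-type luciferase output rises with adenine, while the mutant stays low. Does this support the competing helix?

Yes, and the ordinary comparison will serve. Multiple swaps become a special concern when the hairpin must stop RNA polymerase, because an intrinsic terminator can remain fully paired yet leak. You supply finished mRNA, so termination plays no part in your signal, and there is no terminator to check separately. Run replicates with and without adenine, subtract the no-RNA blank and compare induction ratios. To strengthen the assignment, restore the competing helix with compensatory upstream changes, where the aptamer allows, and see whether the adenine response returns.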